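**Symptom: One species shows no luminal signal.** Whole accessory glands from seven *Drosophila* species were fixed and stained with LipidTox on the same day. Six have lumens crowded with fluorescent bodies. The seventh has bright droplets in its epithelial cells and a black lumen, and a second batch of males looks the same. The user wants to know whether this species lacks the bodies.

**Diagnosis:** The signal stops at the epithelium, and every gland was intact. The dye reached the wall, but nothing shows that it crossed. Access can differ among species despite identical processing, and extra males simply repeat the barrier. Record the species as unknown for now.

**Remedy:**

1. Open the glands, since this is the deciding test. Fix glands from mature virgin males in 4% paraformaldehyde for 20 minutes, puncture them, and stain for an hour with LipidTox at 1:50 in PBS. Puncture a positive species too, to check that the bodies survive.
2. Verify in transmitted light that secretion remains, and image beside the hole.
3. Inspect the lumen by differential interference contrast (DIC), ideally in living glands. Packed, unstained globules suggest exclusion of dye, although DIC cannot identify lipid.
4. Stain more opened glands for an hour with LysoTracker Deep Red at 1:100. It labels these bodies but is not lipid-specific.

**Interpretation:** Luminal bodies that take up LipidTox mean present. Score absent only if exposed contents fail with both dyes and DIC shows no comparable bodies. Conflicting results remain unknown.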